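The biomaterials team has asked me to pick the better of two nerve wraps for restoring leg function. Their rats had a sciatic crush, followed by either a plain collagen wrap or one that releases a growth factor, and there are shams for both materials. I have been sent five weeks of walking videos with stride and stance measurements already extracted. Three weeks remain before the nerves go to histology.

Most people would start by choosing the wrap with the longest strides. But a growth factor might restore strength while sensitizing the foot, so protective stepping could make me discard the better motor treatment. I'll measure paw responses to touch and heat alongside walking. For capacity, I'll compare each group with its shams on final-week swimming, where the foot bears little weight, and rotarod, withheld until then lest practice aid recovery. Pain gets its own verdict. I'm extrapolating from limited cord compression evidence, so I'll refilm under a non-sedating painkiller to check for guarding.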